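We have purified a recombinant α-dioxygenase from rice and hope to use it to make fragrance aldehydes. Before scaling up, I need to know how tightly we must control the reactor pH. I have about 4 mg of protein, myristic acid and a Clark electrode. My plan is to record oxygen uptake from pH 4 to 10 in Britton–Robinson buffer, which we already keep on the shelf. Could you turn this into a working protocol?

Britton–Robinson buffer contains phosphate, which can remove much of the activity of a purified α-dioxygenase. It would be present at every point, and its effect may change with protonation, so normalizing need not cancel it. You could end up engineering tight pH control for an enzyme that tolerates a span of several units. Use single buffers instead.

1. Make three 0.2 M stocks. Per 100 mL, use 1.64 g anhydrous sodium acetate for pH 4–6, 2.42 g Tris base for pH 7–9, or 1.50 g glycine for pH 9–10. At assay temperature, titrate the first two with HCl and the third with NaOH. Use each at 0.1 M.

2. Measure a reference rate in Tris at pH 7 and 25 °C, with 2 mM myristic acid and 1% (v/v) Triton X-100. Keep the detergent constant, since it raises activity considerably.

3. Record replicate initial rates across the range, running pH 9 in both Tris and glycine.

4. Check the pH before and after each reaction. Acetate at pH 6 and Tris at pH 7 buffer weakly, though they should cope with a reaction limited to about 0.25 mM oxygen. Neither holds pH 6.5 well.

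5. Plot each buffer separately. A jump at shared pH is a buffer effect, so do not average it away. Confirm any narrow peak in a second buffer. Low rates in acid may partly reflect poor substrate solubility.

6. Before adopting another buffer for the reactor, add increasing amounts to the reference assay at matched pH and ionic strength. Reject it if rates fall beyond replicate scatter. PIPES, HEPES and MOPS are also suspect, while MES and TAPS are unvalidated.

Few homologues have been examined and the mechanism is unknown, so let these checks decide for your protein. Your shelf mixture is acceptable only if it matches the single-buffer rates throughout.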